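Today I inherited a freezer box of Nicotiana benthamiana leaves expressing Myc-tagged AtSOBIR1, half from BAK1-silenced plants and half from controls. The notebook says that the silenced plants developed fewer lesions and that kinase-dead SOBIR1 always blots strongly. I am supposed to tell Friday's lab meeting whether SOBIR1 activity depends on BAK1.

Losing BAK1 lowers SOBIR1 abundance, although inactivating SOBIR1 raises it. Fewer lesions might therefore mean fewer receptors. I will compare pull-downs from equal total protein and, if levels fell, present the result as confounded.

To get an answer, I need unsilenced leaves co-expressing SOBIR1 with a neutral control, normal BAK1, or dominant-negative D416N or C408Y. With receptor amounts matched, I will divide each SOBIR1 band's Pro-Q Diamond signal by its Sypro Ruby signal. If the mutants reduce both that ratio and the lesions relative to normal BAK1, I have support for dependence.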